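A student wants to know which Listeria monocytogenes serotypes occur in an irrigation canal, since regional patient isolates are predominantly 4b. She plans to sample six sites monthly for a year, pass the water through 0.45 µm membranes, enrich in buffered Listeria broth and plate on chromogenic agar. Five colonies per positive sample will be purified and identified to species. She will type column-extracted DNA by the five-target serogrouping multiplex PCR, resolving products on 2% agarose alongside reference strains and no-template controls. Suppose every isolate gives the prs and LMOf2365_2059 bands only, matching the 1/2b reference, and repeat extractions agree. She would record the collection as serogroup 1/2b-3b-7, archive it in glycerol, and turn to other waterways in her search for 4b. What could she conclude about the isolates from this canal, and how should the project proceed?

I start with what separates the two groups in this multiplex. The prs band marks Listeria, and LMOf2365_2059, also called ORF2819, is shared by the 1/2b and 4b groups. The usual 4b pattern differs only by an additional band from LMOf2365_1900, or ORF2110. Her exclusion of 4b therefore rests entirely on one missing product.

A failed reaction or degraded DNA seems unlikely, since the other targets amplify, repeat extractions agree and a 4b reference would show that the primers work. Misidentified species are covered by the identification step. Enrichment can favour some strains, and five colonies can miss a minority, but a year of sampling at six sites is reasonable for describing what is recoverable, provided she does not claim absence from the water.

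The concern I cannot dismiss is that ORF2110 is only a marker associated with serotype. The somatic antigen depends on how wall teichoic acids are built and decorated, which is governed by other genes. A true 4b strain that had lost the marker, or acquired changes at a primer site, would retain its antigen and give exactly the 1/2b pattern. Every repeat extraction would agree, and the reference strains would behave perfectly. Uniform results offer little reassurance either, because one persistent clone could occupy a connected canal and be recovered all year. Ordinary 1/2b strains remain the likelier explanation, but an error would send her away from the very organism she is seeking.

She can confidently conclude that the isolates have the PCR profile associated with 1/2b-3b-7, but treating that as excluding 4b carries a real, probably modest, risk. I would archive them under that provisional description and add one check before she moves on, which is to sequence the genomes of representatives spanning the sites and seasons, examining their clonal group and teichoic acid genes, including gltA and gltB. If those support the 1/2b group, she can turn to other waterways. Otherwise, this canal deserves continued study.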